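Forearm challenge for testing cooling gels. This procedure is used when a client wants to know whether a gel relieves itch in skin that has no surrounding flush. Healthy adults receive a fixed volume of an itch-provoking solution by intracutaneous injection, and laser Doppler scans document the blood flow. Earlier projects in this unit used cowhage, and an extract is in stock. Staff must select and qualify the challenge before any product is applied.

1. Leave the cowhage extract out. Only spicule delivery is nearly flare-free. Injection produces around ten times the area, probably because deeper mechano-insensitive C-fibres are exposed.
2. Make up 8.9 mg/mL β-alanine or 0.04 mg/mL BAM8-22 in synthetic interstitial fluid, pH 7.4. Both largely spare those fibres. Slight local erythema from BAM8-22 is acceptable, but the much stronger spicule-loading solutions must not be substituted.
3. Give 50 µL per volar forearm site, at least 10 minutes apart. Add vehicle and histamine sites to show what local and spreading responses look like.
4. Image beforehand and at 1.5 and 3.5 minutes. Record the larger area (pixels above baseline noise × pixel area), so that a slower flare is not missed.
5. Take separate 0–10 itch and pain scores every 10 seconds for 6 minutes, as sensation mostly fades by then.
6. Review sites with peak itch below 1 or areas clearly beyond about 1 cm², judged against the controls. These doses rest on little evidence, so qualify them in a pilot without gel.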